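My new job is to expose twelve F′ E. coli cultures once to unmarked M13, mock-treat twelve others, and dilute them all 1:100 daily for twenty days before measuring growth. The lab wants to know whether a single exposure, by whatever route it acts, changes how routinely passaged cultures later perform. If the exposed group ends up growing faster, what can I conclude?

An unselected element will be left to pass from mother to daughter, and such elements can slip away during repeated growth. M13 may well disappear from most of these cultures, probably through imperfect inheritance, while fast growth continues. That would undermine any claim that the final cells were infected. A study of sustained carriage would call for about 1% uninfected ancestor at each transfer, plus direct phage assays.

But my comparison is defined by what the cultures receive on the first day. Losing the phage later is one possible part of that history, and can't turn an exposed culture into an unexposed one.

I'll use ordinary dilution. A consistent difference would let me report that one exposure leads to faster growth twenty passages later, with no claim about continuing infection.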